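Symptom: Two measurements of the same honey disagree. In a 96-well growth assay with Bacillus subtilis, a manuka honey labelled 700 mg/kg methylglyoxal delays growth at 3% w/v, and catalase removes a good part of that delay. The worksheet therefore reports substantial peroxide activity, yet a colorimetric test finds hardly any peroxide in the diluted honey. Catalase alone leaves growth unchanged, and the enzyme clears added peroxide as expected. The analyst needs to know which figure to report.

Likely cause: Catalase can partly relieve inhibition by methylglyoxal (MGO) itself, and the worksheet counts that relief as the honey's peroxide. Neither of your enzyme checks contains MGO alone, so neither can detect this.

Remedy: Prepare artificial honey with 700 mg/kg MGO. Run it beside the sample at identical dilutions, with and without catalase, keeping broth, catalase-only and sugar-only wells. Use the least enzyme that clears a peroxide spike in honey.

Read for 24 hours, because delayed cultures usually reach normal density. Time each well to 10% of the untreated maximum blank-corrected OD, and subtract the time for broth with the same catalase treatment to get its delay. Leave wells that never cross out of the subtraction.

Let P be the delay catalase removes from honey and R the delay it removes from the MGO control. The peroxide share lies roughly between P − R and P, each divided by the honey's delay without catalase. This adjustment is unvalidated, so report your direct peroxide measurement alongside it. Unless P exceeds R beyond replicate error, report that no peroxide contribution was demonstrated.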